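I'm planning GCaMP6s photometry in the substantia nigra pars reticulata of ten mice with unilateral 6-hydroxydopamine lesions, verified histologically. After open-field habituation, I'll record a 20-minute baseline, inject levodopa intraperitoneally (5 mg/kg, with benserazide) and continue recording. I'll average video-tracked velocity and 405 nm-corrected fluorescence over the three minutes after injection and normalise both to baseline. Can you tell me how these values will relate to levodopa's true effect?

Those values will mostly reflect the mouse's reaction to being injected and will tell you very little about levodopa, because the window closes before the drug has had much chance to act.

Levodopa must be absorbed from the peritoneum, cross into the brain and be converted to dopamine. At this dose, motor effects typically emerge after roughly 10–20 minutes and peak at around 30–60 minutes. Restraint and the needle act immediately, provoking running or freezing and changing nigral activity for several minutes. Against a quiet, habituated baseline, that could look like a substantial drug response in either direction. The 405 nm correction reduces motion artefacts, but it cannot remove real calcium changes caused by arousal. Bleaching is a smaller concern over such a short interval.

You would therefore miss most of the expected effect, which is increased movement with contralateral rotation and, on average, reduced activity in the reticulata on the lesioned side.

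Record for about two hours after injection, plot the time course in five-minute bins, and choose your main window in advance, for example 30–60 minutes. Give each mouse a vehicle-plus-benserazide session on a separate day, in counterbalanced order, and compare the same windows. That accounts for both handling and the drift that accumulates in a longer recording. Score rotations and dyskinesia too, since velocity alone can misrepresent a mouse turning on the spot.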